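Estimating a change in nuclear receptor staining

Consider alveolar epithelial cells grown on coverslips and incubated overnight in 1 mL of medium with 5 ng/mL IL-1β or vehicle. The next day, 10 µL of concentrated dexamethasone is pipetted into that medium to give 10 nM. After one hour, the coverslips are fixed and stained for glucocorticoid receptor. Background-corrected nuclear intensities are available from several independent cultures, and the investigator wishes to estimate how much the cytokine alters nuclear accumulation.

A direct comparison is appropriate. For each culture, calculate 100 × nuclear intensity with cytokine and steroid / nuclear intensity with steroid alone, and report the mean with its confidence interval.

This comparison can miss inhibition when the overnight medium is replaced with medium containing only steroid, because the effect of IL-1β appears to require continued exposure as well as pretreatment. Here the steroid was added to the existing medium, so the cytokine was never withdrawn. The percentage can therefore be read as the effect of continuous exposure, and no additional arms are needed.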